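A psychologist would naturally assume that a 10 ms shift in average timing judgments means that each judgment moved a little. But if an action and its outcome are 250 ms apart, reporting the wrong one on one trial in twenty-five produces that shift with every other trial unchanged.

A biochemist might similarly take a steady bulk measurement to mean that a protein complex is unaltered. Yet the few copies attached to the kinase Akt can differ greatly between conditions, which shows when they are isolated through Akt itself. For both researchers, a pronounced change in a small subset is scaled down by everything counted with it.

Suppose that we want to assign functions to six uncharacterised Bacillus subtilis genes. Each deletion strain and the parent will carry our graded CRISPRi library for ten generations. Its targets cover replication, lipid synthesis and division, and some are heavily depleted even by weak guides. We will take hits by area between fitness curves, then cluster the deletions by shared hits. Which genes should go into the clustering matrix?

Each area counts all guide strengths together. For the most sensitive targets, the weakest guides resemble the rare trials or the Akt-bound copies, and the remainder contribute almost no difference because both strains have hit bottom. A deletion that aggravates such a sensitivity may yield no hit, and two related deletions could lose the very feature that links them. The psychologist's subset is an error to be accounted for, but ours is signal, so we follow the biochemist and measure it directly.

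1. Fit each gene in each strain without forcing fitness to start at zero.
2. Compute deletion minus parent twice, as the mean across strengths and at zero predicted strength.
3. Call hits on either score, controlling false discoveries across both.
4. Verify that weak-end hits rest on several guides with measurable counts.
5. Report the union and build the matrix from it, keeping both scores for each gene.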